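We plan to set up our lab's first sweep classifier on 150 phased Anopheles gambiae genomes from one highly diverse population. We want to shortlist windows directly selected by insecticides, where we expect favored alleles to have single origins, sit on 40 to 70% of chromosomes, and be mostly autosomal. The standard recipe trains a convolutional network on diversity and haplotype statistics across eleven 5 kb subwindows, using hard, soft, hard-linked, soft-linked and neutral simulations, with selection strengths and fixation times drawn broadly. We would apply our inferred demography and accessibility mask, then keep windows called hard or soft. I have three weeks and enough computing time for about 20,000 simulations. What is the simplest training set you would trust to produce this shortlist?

The training set has to contain the kind of event being sought. The standard recipe draws times since fixation, so its sweeps have finished, whereas the expected insecticide alleles sit on 40 to 70% of chromosomes. Drawing fixation times broadly does not supply that state.

The recipe might still work if unfinished hard sweeps were merely called soft, since both calls are kept. However, the center of an unfinished sweep contains one long, common haplotype alongside diverse unswept chromosomes. That also describes the flank of a completed sweep, where recombination has let some chromosomes escape. The network could therefore call a true target linked, and the shortlist would discard it. Findings are mixed on whether unfinished sweeps mostly receive that label. Symmetry across the eleven subwindows might rescue some targets, but accuracy on completed sweeps would not show how many.

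The demography and mask address background variation and missing sites, leaving this mismatch intact. Keeping linked calls would sacrifice the distinction between targets and their neighbors. Other complications matter less: high diversity should make 5 kb subwindows informative, single origins make soft classes dispensable, and mostly autosomal targets justify leaving out a separate X model.

Strong recent selection could also extend a haplotype across the whole 11 × 5 = 55 kb region, so even suitable training may not isolate one subwindow.

The simplest trustworthy set therefore has three classes: neutral, an ongoing single-origin sweep in the central subwindow, and the same sweep in one of the ten flanking subwindows. Sample sweeps at frequencies of about 30 to 80%, with selection strong enough to get there during the insecticide era. Use the planned demography, mask and statistics, with 150 × 2 = 300 chromosomes. Allocating 6,000 simulations per class uses 18,000, leaving 2,000 of the 20,000 for testing. Shortlist autosomal windows by their central-sweep score.

Two precautions are worthwhile: set the score threshold from held-out recovery at 40 to 70% and the neutral false-positive rate, and merge adjacent hits into one candidate region. Better recovery than with the standard recipe is likely, although confidence in localization to 5 kb is only modest.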